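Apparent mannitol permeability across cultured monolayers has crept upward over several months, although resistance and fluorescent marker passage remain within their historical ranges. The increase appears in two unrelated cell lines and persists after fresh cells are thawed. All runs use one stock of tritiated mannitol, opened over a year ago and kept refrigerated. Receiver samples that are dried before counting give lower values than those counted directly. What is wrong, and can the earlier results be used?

The stock has almost certainly accumulated tritiated water through radiolysis and exchange. Water crosses monolayers far faster than mannitol, so even a small percentage inflates apparent permeability. It also evaporates, explaining the lower counts after drying.

To confirm this, count matched aliquots of stock and receiver fluid directly and after drying, redissolving to the same volume and correcting for quench. The receiver should lose a much larger fraction. Then compare old and fresh tracer on the same batch of monolayers.

Replace the stock, preferably with carbon-14 mannitol, which avoids this problem. If you stay with tritium, aliquot it, follow the supplier's storage advice and check the volatile fraction every few months. Drying the old stock before use is a stopgap, but leaves any nonvolatile breakdown products.

Treat the affected permeabilities as upper limits. Resistance and fluorescent marker data still support barrier integrity, and large differences within a run remain qualitatively useful, although the water background compresses fold changes and can hide small effects. No single correction factor will work, because the impurity grew over time. If donor and receiver samples were retained without scintillant, dry and recount both. Otherwise, repeat any experiment whose conclusion depends on absolute mannitol values or comparisons across months.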